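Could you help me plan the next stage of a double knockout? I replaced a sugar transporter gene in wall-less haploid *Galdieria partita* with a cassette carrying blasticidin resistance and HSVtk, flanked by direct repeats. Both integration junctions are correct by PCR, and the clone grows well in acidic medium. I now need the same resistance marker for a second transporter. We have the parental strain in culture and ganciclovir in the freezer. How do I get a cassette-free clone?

Cassette-free cells arise spontaneously as your clone divides. Occasionally the two repeats recombine, deleting everything between them and leaving one repeat behind. You recover these rare cells with a drug that becomes lethal when HSVtk activates it.

That enrichment fails if the drug merely slows the cells that keep the marker. Ganciclovir has this weakness in *Cyanidiococcus*, where 5-fluoro-2′-deoxyuridine is used instead. Your knockout is in *Galdieria partita*, in which ganciclovir works, so use the stock you have.

1. Keep a backup of the verified clone. Wash a portion into acidic medium without blasticidin, so that cells losing the cassette can survive and divide.
2. Set up the knockout and its parent, each with and without ganciclovir. Use your laboratory's established *Galdieria* concentration. If you have none, run twofold dilutions and choose a dose that kills most marked cells while sparing the parent.
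3. Incubate under your normal conditions. The untreated cultures show that both inocula were healthy, and the treated parent shows whether the drug harms cells lacking HSVtk.
4. Keep the treated knockout culture after it declines, since the few recombinants need time to become visible.
5. Isolate single clones from the regrowth.
6. Run PCR with primers outside the repeats, looking for the shorter product expected after excision. Run a cassette-specific reaction as well, which should be negative. Include the original knockout as a positive control for that reaction.
7. Test each candidate for blasticidin sensitivity. A cell with mutated HSVtk can survive ganciclovir while retaining the resistance gene, so survival alone does not prove removal.

Save a clone that passes both PCR tests and is sensitive to blasticidin, and use it as the recipient for your second transporter construct.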